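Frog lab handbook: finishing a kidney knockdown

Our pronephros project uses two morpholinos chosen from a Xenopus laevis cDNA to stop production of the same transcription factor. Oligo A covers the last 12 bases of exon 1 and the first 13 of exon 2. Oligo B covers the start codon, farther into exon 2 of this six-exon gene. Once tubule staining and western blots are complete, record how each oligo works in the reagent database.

1. Confirm both positions in genomic DNA. Oligo A could cause intron retention, because even a half-length match can disturb splicing. Oligo B could cause skipping, because its start codon lies in an internal exon.
2. Run RT-PCR across exons 1–2 and 1–3 at the dose used for tubule scoring. This is the deciding test, since westerns cannot separate splicing effects from translation effects. Retention adds the intron's length, while skipping subtracts exon 2's length. Add an intronic primer for a long intron, which may amplify poorly.
3. Require upper bands to persist after DNase, disappear without reverse transcriptase and exceed control-injected levels. Genomic DNA and normal precursors give bands of the same size.
4. Sequence abnormal products to identify premature stops or a lost start codon.
5. Quantify normal mRNA against a reference transcript, because faulty messages may be degraded.
6. Compare the phenotypes of these non-overlapping oligos and check paralogue splicing to assess specificity.
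7. Record only what you observe. Neither outcome is guaranteed, and support for retention by oligos like A remains slim.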